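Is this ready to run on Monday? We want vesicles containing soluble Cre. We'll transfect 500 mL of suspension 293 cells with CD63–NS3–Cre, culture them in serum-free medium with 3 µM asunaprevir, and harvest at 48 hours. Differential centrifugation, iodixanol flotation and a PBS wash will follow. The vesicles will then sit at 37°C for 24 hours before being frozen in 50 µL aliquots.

Contamination with bovine vesicles is the usual worry, but your serum-free medium takes care of that. I'm more concerned that you switch off an essential reaction in the living culture and schedule it for later, in a purified preparation. Being able to stop a reaction doesn't establish that you can start it somewhere else. If you can't, the product stays unfinished however well the purification goes.

For you, the unfinished product is Cre still joined to CD63. With 3 µM asunaprevir during production, free Cre is barely detectable in the purified vesicles, and holding them at 22 or 37°C for up to 72 hours adds no appreciable cleavage. The cause is unproven. Retained drug may contribute, but cleavage also stops in vesicles that never met it. You would fill the freezer with tethered cargo labelled as soluble.

Take asunaprevir out of the main culture. Cleavage appears to be slow enough that some fusion is sorted intact and then releases its cargo, so the drug is unnecessary. Keep your harvest time, purify at 4°C, and freeze at −80°C with no warm step. Add two small controls, one with 3 µM drug to mark the fusion and one with unanchored Cre to measure passive loading. Then blot an aliquot, recording both free Cre per particle and free signal divided by free plus fusion, and treat that fraction as fixed at isolation.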